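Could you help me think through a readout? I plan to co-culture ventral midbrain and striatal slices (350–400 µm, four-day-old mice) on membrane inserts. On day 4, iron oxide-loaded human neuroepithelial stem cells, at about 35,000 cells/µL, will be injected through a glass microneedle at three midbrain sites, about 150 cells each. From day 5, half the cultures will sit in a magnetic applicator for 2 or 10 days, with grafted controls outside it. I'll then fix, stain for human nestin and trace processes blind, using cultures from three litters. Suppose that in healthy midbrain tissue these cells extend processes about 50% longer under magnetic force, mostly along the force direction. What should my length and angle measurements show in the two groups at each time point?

You should see longer nestin-positive processes in the magnet group, with angles clustered around the force direction. Control processes should be shorter and point in many directions, with no consistent preference for that axis across cultures. Where the full effect has developed, the length ratio should be about 1.5, so an illustrative control mean of 100 µm would become 150 µm. Both groups should grow between 2 and 10 days of treatment, and the absolute gap will probably widen, although your premise doesn't fix whether the full 50% is reached by day 2.

Your prediction assumes healthy tissue, so it is worth asking whether injection leaves the cells growing through a damaged slice. At your concentration, 150 cells occupy only about 4 nL of suspension, or 13 nL across three sites. That is roughly 1% or less of a midbrain slice a few millimetres across. A glass microneedle should leave a small local injury, with the surrounding neonatal tissue remaining viable. Controls receive the same injections, and a needle track has no reason to lengthen or align processes only in the applicator, so the expected difference stands.

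With angles measured from the force direction, and the equivalent axis in controls, the mean cosine should be clearly positive under force and near zero without it at both times. Summarise length and angle per culture, accounting for litter, when you compare the groups.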